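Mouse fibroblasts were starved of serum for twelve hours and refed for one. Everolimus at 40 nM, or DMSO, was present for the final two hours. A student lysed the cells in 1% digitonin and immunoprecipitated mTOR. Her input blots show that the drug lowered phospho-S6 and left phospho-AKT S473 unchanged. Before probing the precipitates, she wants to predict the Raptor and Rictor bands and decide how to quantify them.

She should expect both bands to fall below vehicle. To see why steady phospho-AKT cannot promise steady Rictor, follow how each signal is made.

Phospho-AKT reflects the balance of kinase activity, phosphatases and feedback in living cells. A partner band requires an association to survive lysis and washing. Within the linear range of detection:

Partner signal = k × M × f × s

Here k is a detection constant, M is precipitated mTOR, f is the fraction bound to that partner in cells, and s is the fraction of those complexes surviving extraction. Dividing by the mTOR signal removes M, and dividing by vehicle on the same blot removes the detection constants:

R = (partner/mTOR with drug) ÷ (partner/mTOR with vehicle)

R therefore measures the change in f × s, which phospho-AKT does not determine. A weakened complex could signal normally and then separate in detergent. In practice, brief everolimus can lower R for both partners, while ATP-competitive inhibitors can suppress phospho-AKT with little effect on R.

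The procedure follows from this.

1. Calculate R for each partner, with phospho-S6 and phospho-AKT from the same lysates. Never normalize to Rictor, because shared losses would cancel.
2. Keep the one-hour refeed, since complexes can respond more slowly than phosphorylation.
3. Add starved cells. Refeeding raises Rictor recovery by roughly a third, so this baseline helps separate a blocked rise from loss of existing complexes.
4. Use at least four matched biological replicates, since one blot can miss a modest drop.
5. Confirm by reciprocal IP, and test whether kinase inhibition alone explains the loss using the lowest sapanisertib dose that suppresses substrate phosphorylation.

Because f and s cannot be separated here, report a drop as reduced recoverable association. The mechanism is unresolved and the evidence rests mainly on one cell line and detergent, so repeat these comparisons when conditions change.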